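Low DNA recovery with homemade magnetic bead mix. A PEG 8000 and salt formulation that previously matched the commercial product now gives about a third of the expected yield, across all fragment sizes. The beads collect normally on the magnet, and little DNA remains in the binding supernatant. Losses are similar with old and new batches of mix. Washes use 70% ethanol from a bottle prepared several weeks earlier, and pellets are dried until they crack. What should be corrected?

Replace the wash with freshly made 80% ethanol, and stop drying the pellets until they crack. The depleted supernatant shows that binding works, and both batches behave alike, so the DNA is being lost in the washes or left on the beads.

- Weak ethanol is my first suspect, because the loss affects all sizes. A repeatedly opened bottle loses ethanol, and 70% leaves little margin before DNA starts dissolving in the wash. Make 80% on the day, measuring ethanol and water separately. Wash twice for 30 seconds on the magnet, using enough to cover the pellet, typically 200 µL.
- Overdrying probably adds to the loss, since cracked pellets resuspend poorly and release DNA slowly, especially long fragments. After the last wash, spin briefly, return the tube to the magnet and remove the remaining ethanol with a fine tip. Dry for about 1 to 3 minutes, until the pellet just loses its shine.
- Incomplete elution is the remaining possibility. Resuspend fully in at least 20 µL of 10 mM Tris at pH 8 to 8.5 and allow 5 minutes, or 10 to 15 minutes at 37 °C for long DNA.

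The quickest check, if you still have the used beads, is to elute them again in warm buffer. Substantial DNA in that second eluate points to drying or elution, and you may rescue some of your samples. Little DNA makes the washes more likely.

To confirm, split one DNA sample four ways and compare old and fresh ethanol, each with brief and prolonged drying. Measure input and eluates with a fluorescent dye assay. Fresh ethanol with brief drying should return roughly 80% or more of fragments above your size cutoff.

If recovery stays low, run the commercial beads alongside with the same washes and elution buffer. If both do poorly, replace the elution buffer and recheck the input concentration. If only yours does, try a new lot of bead stock.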